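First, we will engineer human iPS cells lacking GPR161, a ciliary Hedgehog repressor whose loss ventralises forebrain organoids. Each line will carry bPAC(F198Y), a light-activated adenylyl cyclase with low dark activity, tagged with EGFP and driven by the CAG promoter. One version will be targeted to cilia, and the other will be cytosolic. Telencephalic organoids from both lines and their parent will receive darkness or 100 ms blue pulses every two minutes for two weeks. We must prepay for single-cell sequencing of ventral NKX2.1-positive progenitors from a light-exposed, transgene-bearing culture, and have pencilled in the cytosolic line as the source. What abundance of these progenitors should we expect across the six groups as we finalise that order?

Without GPR161, less cAMP reaches the PKA that promotes GLI repressor formation, so the knockout parent should be rich in NKX2.1 progenitors. Illuminating ciliary bPAC should restore that brake. Choosing the cytosolic line assumes that cAMP made elsewhere leaves the brake off, so we need to ask how well that separation holds.

The cilium has no membrane across its base, and cAMP diffuses through. Its volume is also thousands of times smaller than the cell's, so a tiny share of cytosolic production could raise its concentration appreciably. Phosphodiesterases oppose this, but CAG drives strong expression, and PKA at the ciliary base is exposed too. Even a partial brake, maintained throughout patterning, could hold cells below the Hedgehog threshold for NKX2.1.

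Could the pulses be too brief to matter? They occupy less than a thousandth of the time, but bPAC stays active for seconds afterwards, and we deliver about ten thousand of them. That small lighting fraction does make heating or phototoxicity unlikely, and the illuminated parent covers both.

Darkness is not necessarily a clean baseline either. F198Y lowers basal activity without guaranteeing zero, and abundant enzyme multiplies whatever remains, continuously, from before differentiation begins. The cytosolic pool could be especially large, while targeting concentrates a smaller pool where it acts. Either line might therefore lose ventral cells without light.

Our forecast is abundant NKX2.1 progenitors in both parent groups, few in the illuminated ciliary group, and probably few in the illuminated cytosolic group too. Both dark transgenic groups should have at least as many as their lit counterparts, but may fall well below the parent. We can be confident about the parent and only moderately sure about cytosolic depletion, yet that risk is enough to undermine the order, and switching to the ciliary line would not solve it. We should hold payment until a pilot NKX2.1 count across all six groups shows that an illuminated transgenic culture supplies enough cells.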